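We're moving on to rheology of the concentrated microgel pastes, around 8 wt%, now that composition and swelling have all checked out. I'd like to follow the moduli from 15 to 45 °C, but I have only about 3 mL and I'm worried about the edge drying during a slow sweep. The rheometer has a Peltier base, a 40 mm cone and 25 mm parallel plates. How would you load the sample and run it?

I'd use the 25 mm plates at a 1 mm gap, about 0.5 mL per loading. They tolerate thermal expansion better than the cone and can take waterproof sandpaper against slip (zero with it fitted).

Load cool with a spatula, close slowly, trim, and ring the edge with light mineral oil. Cover with a hood lined with damp tissue and rest for 10 minutes at 15 °C.

Spend one loading on amplitude sweeps at 15 and 45 °C. Then ramp a fresh one up and back at 0.5 °C/min and 1 Hz, within the linear range (typically 0.5% strain), with gap compensation on.

Moduli that stay high after cooling and resting suggest drying. A drop on heating is expected, but if you see expelled water, repeat at 0.5 mm, since gap dependence suggests slip.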